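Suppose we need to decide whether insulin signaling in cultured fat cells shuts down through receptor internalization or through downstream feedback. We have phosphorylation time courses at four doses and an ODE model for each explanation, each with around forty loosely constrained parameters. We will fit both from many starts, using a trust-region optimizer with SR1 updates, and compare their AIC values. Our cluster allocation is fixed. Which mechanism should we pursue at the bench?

Most people would solve every trust-region subproblem exactly, since the algebra is cheap. Yet that usually buys fewer successful starts per gradient evaluation, probably by chasing SR1's errors, including unhelpful negative curvature. A missed optimum can reverse your AIC ranking.

Instead, minimize the quadratic model, within the radius, over the plane of the gradient and Newton direction. When the Hessian approximation is indefinite, replace the latter with the most negative eigenvalue's eigenvector. This won't win everywhere, so try both solvers from shared starts, counting near-best fits and gradient evaluations, before ranking mechanisms.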